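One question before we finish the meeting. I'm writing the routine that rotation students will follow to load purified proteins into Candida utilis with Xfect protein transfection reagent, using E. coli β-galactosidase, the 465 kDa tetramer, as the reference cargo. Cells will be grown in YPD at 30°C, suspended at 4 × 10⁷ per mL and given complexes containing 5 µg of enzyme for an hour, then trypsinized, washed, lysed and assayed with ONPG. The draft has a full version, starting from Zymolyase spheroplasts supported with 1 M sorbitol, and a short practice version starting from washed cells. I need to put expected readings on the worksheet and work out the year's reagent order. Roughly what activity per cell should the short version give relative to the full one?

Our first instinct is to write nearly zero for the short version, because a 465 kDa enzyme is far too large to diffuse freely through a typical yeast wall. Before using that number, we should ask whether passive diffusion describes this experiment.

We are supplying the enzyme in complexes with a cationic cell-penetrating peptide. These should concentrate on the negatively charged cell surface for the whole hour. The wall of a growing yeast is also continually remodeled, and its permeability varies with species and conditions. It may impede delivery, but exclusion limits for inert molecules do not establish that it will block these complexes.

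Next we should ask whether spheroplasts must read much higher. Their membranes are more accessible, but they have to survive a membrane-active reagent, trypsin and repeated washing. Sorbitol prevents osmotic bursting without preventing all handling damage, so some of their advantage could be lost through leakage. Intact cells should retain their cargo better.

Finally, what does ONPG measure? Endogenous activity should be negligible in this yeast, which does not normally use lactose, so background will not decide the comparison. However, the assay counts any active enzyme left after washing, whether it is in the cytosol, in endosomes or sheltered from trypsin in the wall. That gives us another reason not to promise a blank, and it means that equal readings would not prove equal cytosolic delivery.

So far we have only weakened the case for zero. We have found nothing that distinguishes a tenth of the spheroplast reading from a half or the whole of it, and more argument about the wall will not do so. At this point we need a finding that only experiment could supply. Washed C. utilis cells take up β-galactosidase with Xfect about as well as spheroplasts do, with enzyme reaching the interior, although nobody knows how it passes the wall. This is narrow knowledge about one reagent, and it does not guarantee that a cargo reaches the cytosol.

We should write roughly one to one on the worksheet and use the short version for real loadings as well as practice. That means ordering 5 µg of enzyme and a full Xfect reaction for each sample, with the usual ONPG, and dropping routine spheroplast preparation from the budget.

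Before placing the annual order, we should split one culture between the two versions and compare activity per recovered cell, which would show whether our strain is an exception. Each half should have an enzyme-only control, so that students can see how much of the reading depends on Xfect.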